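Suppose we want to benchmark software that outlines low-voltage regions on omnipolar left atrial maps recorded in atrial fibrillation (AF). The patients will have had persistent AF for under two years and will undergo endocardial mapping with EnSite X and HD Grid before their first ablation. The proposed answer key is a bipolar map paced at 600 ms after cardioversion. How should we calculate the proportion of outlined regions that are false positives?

Begin with how a region gets outlined. The system records a voltage at each site, and the software marks where it falls below 0.5 mV. An answer key made in another rhythm can expose an error only if a truly low reading would have stayed low in that rhythm.

Recorded voltage, however, depends on rate. At sites that are low in AF but normal at 600 ms, fast pacing roughly halves it without any AF. A site giving 0.8 mV at 600 ms would then give about 0.4 mV at 250 ms, crossing the threshold with no software error involved.

Now let N be the number of outlined regions. Of these, F are low at 600 ms (fixed), R are low only at 250 ms (functional, meaning rate-dependent), and U are normal at both rates (unconfirmed). When all can be tested:

N = F + R + U.

The proposed key counts (R + U)/N as false positives. Yet about nine in ten vanished regions return at 250 ms, so R is roughly 9U. The key therefore rejects about ten times as many regions as actually fail to reproduce. Separating R from U takes a second map.

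1. Between cardioversion and ablation, collect bipolar maps at 600 and 250 ms, with about 7,500 points each. Hold the catheter, settings and pacing site constant, and require 1:1 capture.
2. Remove the pulmonary veins and mitral annulus, and pair points less than 3 mm apart along the surface.
3. Apply an overlap criterion chosen in advance. Some matches will arise by chance, since about two-fifths of the surface is low at 250 ms.
4. Assign each region to F, R or U. Where a vanished region cannot be tested because capture fails or AF restarts, list it outside N as probably functional but untested.

Report F/N and R/N as separate kinds of agreement, without equating R with fibrosis, and replace the false-positive figure with U/N, the unconfirmed proportion.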